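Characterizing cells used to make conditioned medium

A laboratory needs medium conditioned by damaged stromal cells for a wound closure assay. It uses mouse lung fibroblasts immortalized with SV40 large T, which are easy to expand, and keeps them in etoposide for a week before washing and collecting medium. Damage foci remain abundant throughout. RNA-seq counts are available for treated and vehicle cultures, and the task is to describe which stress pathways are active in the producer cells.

It is tempting to exclude p53 at the outset because large T inhibits it. However, inhibition that permits indefinite growth need not hold under severe, lasting damage. The gene remains, and such cells can still induce p53 targets and stop proliferating. Excluding the pathway could therefore discard a leading feature of the response. Work through the following steps.

1. Establish the line's Trp53 status from its records or by sequencing. Genetic loss and inhibition by large T lead to different predictions.
2. Weigh the strength and duration of the damage. With an intact gene and a week of heavy signaling, take induction of Cdkn1a and other p53 targets as the working prediction. Be less confident about how far Mdm2 will rise.
3. Measure the size of the response by qPCR against vehicle controls. Plate a colony assay as well, because cells that escape arrest can overgrow the rest and dilute the signal.
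4. Rank all expressed genes by their signed differential expression statistic, and test for enrichment of the Hallmark p53 set and a senescence set. Look for agreement among Cdkn1a, Mdm2 and Gdf15, since Cdkn1a alone can rise independently of p53. This step matters most for the interpretation.
5. Only then consider missing responses. If an expected secreted factor stays flat while p53 targets rise, a silenced p53 pathway is a poor explanation. Confirm important negatives in primary fibroblasts where possible.
6. Correct functional measurements for cell enlargement. For example, divide respiration by citrate synthase activity, a proxy for mitochondrial mass.

The expectation rests on limited evidence from telomere uncapping, so its extension to etoposide needs the checks above. Target induction does not prove p53 dependence, and large T may still dampen the response. Do not carry the prediction over to mild or brief damage, p53-null lines, human cells or other viral oncoproteins.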